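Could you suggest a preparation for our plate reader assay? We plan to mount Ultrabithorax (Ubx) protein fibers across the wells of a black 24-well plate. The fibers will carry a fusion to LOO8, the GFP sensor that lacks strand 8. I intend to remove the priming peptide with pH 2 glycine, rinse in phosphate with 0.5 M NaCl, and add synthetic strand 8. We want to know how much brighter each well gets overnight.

Raise the NaCl to 1.0–1.25 M in both the glycine and the rinses. After stripping and washing at 0.5 M, these fibers regain no significant fluorescence, whatever instrument reads them. The emptied sensor probably sticks to positively charged Ubx, an attraction that salt would weaken. Stop short of 1.5 M, where background becomes indistinguishable from signal.

Make the fibers from 10% LOO8-Ubx and 90% plain Ubx, and mount those 10–20 µm across. Both choices reduce leftover glow, although dilution also dims the signal and cannot replace the salt.

Strip for 10 minutes in 0.1 M glycine-HCl, pH 2.0, and give three 10-minute phosphate washes at pH 8.0, all at the higher salt. Then incubate overnight at 25°C with 120 µM peptide in phosphate containing 0.5 M NaCl. Signal-to-noise should climb from roughly 1 to roughly 3, though your reader's own background will affect the figure.

Reserve some wells for identical treatment without peptide, and count only the brightness above those wells as a response.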